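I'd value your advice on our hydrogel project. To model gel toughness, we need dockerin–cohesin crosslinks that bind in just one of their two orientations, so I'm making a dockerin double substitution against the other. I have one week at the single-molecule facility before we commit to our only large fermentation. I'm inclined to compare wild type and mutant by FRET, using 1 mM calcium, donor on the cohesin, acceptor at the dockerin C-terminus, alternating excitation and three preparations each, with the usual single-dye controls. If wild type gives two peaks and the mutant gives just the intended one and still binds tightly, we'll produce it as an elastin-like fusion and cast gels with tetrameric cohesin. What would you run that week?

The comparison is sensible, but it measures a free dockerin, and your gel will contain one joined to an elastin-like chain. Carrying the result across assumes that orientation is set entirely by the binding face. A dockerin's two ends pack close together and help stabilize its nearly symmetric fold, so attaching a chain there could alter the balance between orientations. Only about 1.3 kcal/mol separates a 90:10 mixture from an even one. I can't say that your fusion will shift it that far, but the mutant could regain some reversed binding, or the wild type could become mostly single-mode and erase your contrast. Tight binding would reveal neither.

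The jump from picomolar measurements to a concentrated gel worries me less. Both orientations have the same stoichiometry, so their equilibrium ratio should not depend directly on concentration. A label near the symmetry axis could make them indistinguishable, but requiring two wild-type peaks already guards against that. The tested molecule also carries something the gel will not, namely the dyes. Would any planned control notice if they helped choose the orientation? Alternating excitation and single-dye samples check the optical signal, while tight binding can persist through one orientation alone. Two wild-type peaks show only that both modes survive labeling before the mutation is added. With so little energy separating the modes, a terminal dye and a partly effective substitution could jointly hide a population that returns in your unlabeled product. That is only a possibility, but FRET alone cannot rule it out.

Make the actual elastin-like fusions in small cultures, with site-specific handles and marker domains, and use the week for force spectroscopy. First confirm that unlabeled wild type gives two distinguishable mechanical signatures. Then measure their proportions in unlabeled mutant, running labeled mutant alongside to expose any dye bias. Start the fermentation only if the dye-free fusion shows the unwanted orientation at a level your toughness model can tolerate.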